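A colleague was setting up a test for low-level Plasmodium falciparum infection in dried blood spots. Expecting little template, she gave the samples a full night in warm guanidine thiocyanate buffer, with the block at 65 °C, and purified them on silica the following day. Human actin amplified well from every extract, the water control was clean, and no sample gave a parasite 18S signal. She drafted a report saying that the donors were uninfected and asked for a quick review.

The report should wait, because this run cannot distinguish uninfected donors from failed parasite recovery. Lysis of that length under those conditions can remove a weak Plasmodium signal altogether while making actin look better. The reason is unknown, and the general stability of DNA is no safeguard. She should repeat the work from unused spots as follows.

First, she should check that the buffer is 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. The alcohol is essential, and guanidine hydrochloride is no substitute. Actin may not reveal errors here either.

Second, and most important, she should shake at 65 °C for just one hour. Two hours is appropriate if she needs the kelch13 amplicon of about 2 kb.

Third, she should bind to silica, wash and elute without a pause. When there is no time to finish, the spots should stay out of the buffer until the next day.

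Fourth, a blank spot and one containing around 2,000 parasites/mL should accompany each batch from the start. An 18S Ct near 29–30 is a reasonable expectation for the positive, though she must establish her own range. If it fails, the negatives cannot be trusted.

Finally, any later adjustment should be run beside the short incubation, with three or more low-density spots each and duplicate reactions. Provided amplification is efficient, 2^(reference Ct − new Ct) for the parasite target approximates relative recovery. She should confirm the choice in the assay she will actually use, especially if its product is long.

This advice derives from one laboratory's cultured-parasite spots, so her field material needs that side-by-side validation. It is unclear exactly when loss begins, and the effect has not been established for heavy infections, other organisms or proteinase K digestion.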